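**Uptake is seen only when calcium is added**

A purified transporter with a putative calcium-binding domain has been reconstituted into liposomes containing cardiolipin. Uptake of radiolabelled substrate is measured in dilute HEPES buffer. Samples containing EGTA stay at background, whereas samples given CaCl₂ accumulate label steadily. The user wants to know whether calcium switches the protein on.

**Possible cause:** In low salt, anionic lipids rely on divalent cations for counter-charge. Chelation can stop transport, apparently by destabilising the vesicles, so restoring calcium imitates regulation. A leakage assay can test this inferred mechanism.

**Remedy:** Reconstitute with 5 mM EGTA and about 3 mM MgCl₂. Assay with and without calcium, holding free Mg²⁺ near 1.5 mM in both, and include magnesium in column and wash buffers. Test a construct lacking the calcium-binding domain alongside. Regulation is supported only if the intact protein still responds and the shortened one does not.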